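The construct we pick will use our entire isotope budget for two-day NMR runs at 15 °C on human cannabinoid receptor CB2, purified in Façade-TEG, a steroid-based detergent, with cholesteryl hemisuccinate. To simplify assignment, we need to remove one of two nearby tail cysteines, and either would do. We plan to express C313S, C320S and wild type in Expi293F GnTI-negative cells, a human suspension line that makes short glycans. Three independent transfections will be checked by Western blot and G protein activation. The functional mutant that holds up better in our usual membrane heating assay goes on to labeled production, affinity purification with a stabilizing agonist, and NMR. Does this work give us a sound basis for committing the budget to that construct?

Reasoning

Replacing a tail cysteine with serine is unlikely to disrupt the ligand pocket, and a serious folding or coupling defect should show up in G protein activation. Three transfections with Western blots should likewise expose a large expression difference. Glycan heterogeneity concerns me little, since both mutants come from a host that makes short, fairly uniform glycans.

The deciding measurement, though, is made while the receptor is still in membranes. Afterward it is extracted, stripped of most native lipids and binding partners, concentrated, and held for two days in Façade-TEG. A bilayer supplies lateral packing and a surface for helix 8 to rest on, so it can conceal a weakness that emerges in a small steroid micelle. That would be harmless if extraction cost both mutants the same amount of stability.

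I cannot assume that for these residues. Cysteines just beyond helix 8 are common palmitoylation sites in this receptor family, and human cells carry out that modification. If the two positions are modified unequally, one substitution removes a lipid anchor that the other preserves. A covalently attached chain travels with the receptor through purification, where it could affect tail packing, detergent association and aggregation. The mutants could therefore tie in membranes, or even rank in the opposite order from their purified forms. I cannot tell which would win from position alone.

The agonist, cholesteryl hemisuccinate and low temperature should all slow unfolding, so both might survive. However, brief heating in membranes does not measure slow aggregation at NMR concentration, and a Western blot counts inactive receptor along with active receptor.

I would not commit the isotope budget on this evidence. A misleading ranking is a plausible risk rather than a certainty, but there is no second attempt. First purify both mutants unlabeled, with the intended agonist and detergent mixture, and hold them near NMR concentration for 48 hours at 15 °C. Label whichever leaves more functional, unaggregated receptor per liter of culture.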